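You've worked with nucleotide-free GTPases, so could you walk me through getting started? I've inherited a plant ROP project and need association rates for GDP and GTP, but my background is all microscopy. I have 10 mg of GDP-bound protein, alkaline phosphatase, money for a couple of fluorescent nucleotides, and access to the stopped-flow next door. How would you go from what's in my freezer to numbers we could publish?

I'd buy mantGDP and mantGTP, measure their binding to nucleotide-free ROP, then get the unlabelled rates by competition. The deoxy versions avoid complications from mixed isomers. Empty GTPases aggregate easily, so pilot with 1 mg.

First check that the protein works. Add 1 µM to 1 µM mantGDP, with EDTA in excess over magnesium, exciting at 360 nm and reading at 440 nm. Fluorescence should rise within minutes.

For the standard Ras stripping method, you'll also need GppCH2p and snake venom phosphodiesterase. Exchange ROP into magnesium-free, phosphate-free Tris at pH 7.5 with 200 mM ammonium sulfate and 0.1 mM zinc chloride. Add 1.5 equivalents of GppCH2p and about 2 units of phosphatase per mg, and leave overnight at 4 °C. Once ion-pair HPLC shows no GDP, digest the analogue with phosphodiesterase and check again. Phosphatase alone can work and is worth a trial, but leaves the protein empty for longer.

Gel filter, then snap-freeze aliquots. Check that GTP's fluorescent analogue survives incubation with the preparation, since leftover enzymes destroy free nucleotide, and titrate with mantGDP to find the active concentration. If ROP precipitates, try 10% glycerol, or strip with EDTA and desalting for same-day use.

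Run the stopped-flow at 20 °C in 30 mM HEPES pH 7.5, 100 mM NaCl, 5 mM magnesium chloride and 1 mM DTT, with a 400 nm long-pass filter. Mix 0.1 µM ROP with 1 to 10 µM probe (final concentrations), averaging five shots each. Fit exponentials and plot observed rate against concentration. The slope is the association constant, or use the initial slope if the plot bends. Measure off-rates separately by chasing with 200 µM unlabelled nucleotide.

Before adding competitor, follow probe binding for a minute or so with each batch. Some empty Ras can behave as though it must slowly convert before binding, and ROP may or may not do the same. If you see an extra slow rise, fit it separately and use the fast rate in your plots, since a single exponential would underestimate it.

Finally, mix ROP with 2 µM probe plus 0 to 10 µM GDP or fresh GTP. In the linear range, the slope of observed rate against competitor gives its association constant. For publication, repeat on three independently stripped batches and show fits with residuals.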